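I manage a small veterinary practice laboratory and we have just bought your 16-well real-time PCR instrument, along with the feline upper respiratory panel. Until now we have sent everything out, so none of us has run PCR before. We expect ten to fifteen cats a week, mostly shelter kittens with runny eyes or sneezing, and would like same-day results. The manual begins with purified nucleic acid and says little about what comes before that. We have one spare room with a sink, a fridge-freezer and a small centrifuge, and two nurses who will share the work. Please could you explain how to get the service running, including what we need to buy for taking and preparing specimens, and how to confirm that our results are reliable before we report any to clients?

I would use flocked swabs, manual spin column extraction and one daily batch, allowing three to four hours for results. You will need:

- Fine-tipped flocked swabs with plastic shafts, which release cells well. They are gentler than cervical cytology brushes and tend to recover more DNA from the conjunctiva, at least in healthy cats. Avoid wood, alginate and gel media.
- A combined DNA and RNA extraction kit, since calicivirus is an RNA virus, and molecular grade ethanol.
- A vortex mixer, heat block and microcentrifuge reaching about 14,000 × g (check yours).
- Two pipette sets, filter tips, nuclease-free tubes, sterile PBS, gloves and bleach.
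- Positive control material and an internal extraction control, if not supplied.

Keep separate areas for reaction setup, extraction and the instrument, ideally with setup in a small PCR hood. Never open finished reactions, and keep vaccines out of the room.

For each cat:

1. Before treatment or fluorescein, wipe away discharge and roll one swab inside the lower eyelid and another over the oropharynx.
2. Snap both into 1 mL of PBS and vortex for 30 seconds. Refrigerate for up to 48 hours if necessary.
3. Add the internal control with the lysis buffer, extract 200 µL and elute in about 60 µL.
4. Run the volume specified in the panel instructions, and freeze the remainder.

Include an extraction blank and a positive control in every run. Check the wells needed per cat, as these determine batch size. If either control fails, repeat the run. If a sample's internal control fails, dilute it fivefold or extract it again.

Before reporting, split 20 to 30 specimens with your current laboratory, including negatives and several positives per target, using purchased controls for rarer organisms. Aim for about 95% agreement and investigate discrepancies. Have both nurses test the same blinded set, and continue sending occasional splits.

Record vaccination dates on the submission form, because recent live vaccines can give positives. Healthy carriers also shed these organisms, and a negative does not exclude herpesvirus, so a vet should interpret each result.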